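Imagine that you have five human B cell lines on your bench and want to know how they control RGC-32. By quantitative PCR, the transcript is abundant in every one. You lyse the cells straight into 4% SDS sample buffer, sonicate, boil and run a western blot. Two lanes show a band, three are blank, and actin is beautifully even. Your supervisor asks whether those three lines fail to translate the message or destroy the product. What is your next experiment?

Extract the cells again with 300 mM NaCl in the sample buffer, side by side with your original recipe. We tend to trust boiling SDS to recover everything, but it can underreport RGC-32 enough to make a weak expresser look negative. Your even actin shows comparable loading and tells you nothing about recovery of the target.

Here is the recipe. Use 50 mM Tris-HCl at pH 6.8, 4% SDS, 10% glycerol, 1 mM EDTA, 0.01% bromophenol blue and 5% β-mercaptoethanol. For 10 mL of the salted version, put in 0.6 mL of 5 M NaCl in place of water. Don't reach for KCl, because it precipitates the detergent.

Take exponentially growing cultures, including a positive line, wash twice in cold PBS and divide each into two equal pellets. Give each pellet one of the buffers, at about 50 µL per million cells, then sonicate and heat them alike. Load equal cell equivalents on a single gel. Since salt can warp lanes, measure whole bands at unsaturated exposures and normalize to your loading control.

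Watch for blank lanes gaining a band and positive lanes getting stronger. If that happens reproducibly, use salt throughout and verify the band by knockdown. The evidence here is qualitative and limited to this protein, with the mechanism and best concentration unknown, so titrate the salt and re-extract anything insoluble. If salt does nothing, keep your old buffer and call the protein undetectable under the conditions tested.

Now return to your supervisor's question. If protein is still low for the amount of mRNA, run proteasome inhibition and a cycloheximide chase using the better buffer, since you cannot follow changes in an invisible band. Include MYC as a short-lived control and finish before cells start dying. Scarce, stable protein that fails to accumulate points toward reduced translation, though you have not measured synthesis itself.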